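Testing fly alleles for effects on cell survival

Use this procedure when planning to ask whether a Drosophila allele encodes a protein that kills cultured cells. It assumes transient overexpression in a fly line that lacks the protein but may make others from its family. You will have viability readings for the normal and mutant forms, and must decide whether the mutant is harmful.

1. Include empty vector, because a toxic wild type cannot show that a mutant is benign.
2. Check paralog expression. In human HeLa cells, JIP4-dependent killing by normal JIP3 masks a harmful variant, and fly cells might behave similarly.
3. If wild type kills and a paralog is present, test all three plasmids under control and paralog RNAi, which may separate them.
4. Verify knockdown and matched expression, since less protein can mimic rescue.
5. If both forms respond alike or vector cells sicken, use inducible expression. If two independent RNAi reagents rescue only wild type, count that as support for a toxic gain of function.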